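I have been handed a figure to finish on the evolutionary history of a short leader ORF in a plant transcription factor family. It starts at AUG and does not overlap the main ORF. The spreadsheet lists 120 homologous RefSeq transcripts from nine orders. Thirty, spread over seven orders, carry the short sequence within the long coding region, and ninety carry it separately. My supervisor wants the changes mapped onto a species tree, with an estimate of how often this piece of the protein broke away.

Thirty out of 120 is only a quarter, and a genuine regulatory upstream ORF can be fused that often, even across seven orders. Its gene may simply produce an additional splice variant. If I assume an ancestral protein segment, I could draw a series of evolutionary splits that really reflect which isoforms were recorded.

First I must verify the count. I will run the short ORF through tBLASTx against RefSeq transcripts with an E-value limit of 2000, retaining hits whose largest ORF also matches the transcription factor in frame at an E-value under 0.1. Any short-ORF match within that largest ORF is fused, whatever its frame, and all others are separate. The ratio is fused divided by their sum, with a minimum of ten transcripts.

Next comes the comparison that gives the number meaning. I will put known plant regulators through the identical search and check that excluding ratios of 0.3 or more spares them. If mine stays at 0.25, it survives, unresolved. A true N-terminal segment could score similarly, and only the S-adenosylmethionine decarboxylase family anchors the regulatory interpretation near that boundary.

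I will then check that one peptide region is conserved in three or more orders, with median pairwise Ka/Ks under 0.5 from one representative per order. Either history could produce that constraint. Protein entries and annotated isoforms will show whether individual species have both forms.

The figure will display separate, fused or both for each species, and I will withhold the count of splits. I will also propose a reporter pair, with one native leader and one frameshifted across the conserved region and returned to frame before the stop. Activity gets normalized to a co-transfected control, then divided by normalized reporter mRNA. An increase in the mutant would favor sequence-dependent repression, while a flat result could just mean we chose the wrong conditions.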